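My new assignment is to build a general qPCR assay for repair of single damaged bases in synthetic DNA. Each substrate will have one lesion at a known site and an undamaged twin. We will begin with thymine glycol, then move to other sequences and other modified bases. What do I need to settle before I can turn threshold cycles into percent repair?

Above all, damaged DNA has to amplify badly, or I will score it as repaired. Simply making Taq cross the site isn't necessarily enough. With thymine glycol in a synthetic hairpin, an overlapping primer ending one base past the lesion gives up to about 50-fold suppression and beats those ending before or opposite it.

I can't assume that carries over. In a related hairpin, uracil and 8-oxoguanine are poorly distinguished by a primer ending opposite them.

So each substrate gets five primers, ending several bases early and at −1, 0, +1 and +2, where 0 is the lesion. I'll compare equal damaged and undamaged inputs on one plate, normalized to a lesion-free amplicon on the same molecule. I'll use non-proofreading Taq and touchdown: ten cycles starting at 64 °C, each 0.4 °C cooler, then thirty at 60 °C.

Should all the gaps be narrow, I'll check lesion purity, stray proofreading activity and amplification of the undamaged complementary strand. After that, I'll try cutting at the lesion with a repair enzyme. Otherwise, I'll take the widest-gap primer that amplifies the undamaged twin well.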